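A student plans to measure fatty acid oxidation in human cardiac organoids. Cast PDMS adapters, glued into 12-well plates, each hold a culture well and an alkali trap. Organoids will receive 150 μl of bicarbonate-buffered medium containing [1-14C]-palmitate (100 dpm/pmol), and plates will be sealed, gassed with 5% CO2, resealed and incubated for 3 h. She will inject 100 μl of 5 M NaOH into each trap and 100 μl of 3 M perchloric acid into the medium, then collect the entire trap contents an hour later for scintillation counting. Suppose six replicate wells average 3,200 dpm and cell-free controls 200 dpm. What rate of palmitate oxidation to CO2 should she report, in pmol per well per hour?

The counter reports whatever 14C reaches the alkali. Without oxidation, volatile impurities and background would still give about 200 dpm, so the net signal is 3,000 dpm. That corresponds to 30 pmol in 3 h, or 10 pmol per well per hour, provided that essentially all the labelled CO2 is collected.

Unlabelled CO2 will not exhaust the trap. The medium and gas supply roughly 15 to 20 μmol against 500 μmol of NaOH, and the 300 μmol of acid easily overwhelms the bicarbonate.

The adapter is a more serious competitor. PDMS dissolves CO2 readily, holding roughly as much as an equal volume of gas or somewhat more. No alkali is present during the 3 h incubation, so label has that whole period to soak in. A couple of millilitres of polymer beside a few millilitres of headspace could take up roughly a quarter to a third of it. Once alkali is added, that label must diffuse back out. With a diffusion coefficient of roughly 2 × 10⁻⁵ cm²/s, millimetre-thick walls empty in minutes, but sections around 5 mm deep take hours. For a cast block, a shortfall of roughly 10 to 30% after one hour is plausible, depending on geometry. The cell-free wells cannot reveal this because they generate almost no labelled CO2, and replicates would all share the loss.

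She should treat 10 pmol per well per hour as an apparent rate that probably underestimates oxidation to CO2. The true value needs a recovery test: put a known amount of 14C-bicarbonate into sealed, gassed, cell-free adapters, incubate for 3 h, then acidify and trap for one hour or for longer periods up to overnight. Acidifying immediately would miss the uptake into PDMS. She should then trap until recovery plateaus and divide the measured rate by the matching fractional recovery. For example, 80% recovery at one hour would make the present result 12.5 pmol per well per hour.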